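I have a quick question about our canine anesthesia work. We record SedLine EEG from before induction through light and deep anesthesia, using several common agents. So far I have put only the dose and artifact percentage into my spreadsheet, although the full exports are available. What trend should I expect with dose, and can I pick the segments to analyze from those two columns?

Expect no dependable trend. SedLine sometimes flags heavily suppressed EEG in motionless dogs, but heavy suppression also occurs with little artifact. Relative to awake readings, average artifact at deepest suppression may be much higher on sevoflurane and lower on isoflurane or propofol. Evidence is scant and the cause unknown, so check each protocol.

Add suppression ratio and muscle activity, and view the raw EEG before assigning depth or dropping segments. Keep nearly flat ones with quiet muscles and good impedance, or you risk underestimating suppression.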